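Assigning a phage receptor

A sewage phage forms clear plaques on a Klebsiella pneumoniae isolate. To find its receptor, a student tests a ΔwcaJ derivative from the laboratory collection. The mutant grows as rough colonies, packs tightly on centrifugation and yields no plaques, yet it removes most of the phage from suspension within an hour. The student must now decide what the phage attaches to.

Declaring a second receptor would mistake loss of bulk capsule for loss of all capsular material. Even ΔwcaJ cells can retain large polysaccharide and bind most phage, while equally rough mutants bind almost none.

Compare the parent with at least two different capsule mutants. Run polysaccharide from equal cell numbers on 12% SDS-PAGE, stain with alcian blue, and measure adsorption at 10 and 60 minutes. If binding climbs only where large polymer remains, suspect that polymer. Findings vary between laboratories, so check your strain, confirming the polymer's identity with capsule antiserum.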